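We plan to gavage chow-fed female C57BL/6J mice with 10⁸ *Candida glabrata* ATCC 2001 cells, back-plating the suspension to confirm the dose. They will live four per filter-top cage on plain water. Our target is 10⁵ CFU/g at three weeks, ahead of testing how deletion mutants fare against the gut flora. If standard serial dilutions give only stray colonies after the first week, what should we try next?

**Best answer:** Most people would suspect the dose, but your back-plating will already have confirmed it. Look instead at the target, which asks a newcomer to become abundant in an occupied habitat. Residents tend to keep arrivals scarce, so stable carriage can resemble failure, and removing the residents improves the numbers by removing the contest.

For you, that would mean reaching for antibiotics and then possibly passing a defective mutant as fit. Your target is about a hundred times the roughly 10³ CFU/g that untreated ceca can hold for three weeks. Those stray colonies might be success. They might also be the last of a departing inoculum, since lasting carriage is documented from one facility, while elsewhere comparable doses can become undetectable in 2–6 days. The disagreement is unexplained.

So try better measurement next, in a wild-type pilot still on plain water. Use several cages and separate saline controls. Plate weighed stool undiluted on chromogenic Candida agar about twice weekly, and the cecum on day 21. Plating 0.1 mL from 50 mg in 1 mL detects 200 CFU/g, and less buffer improves on that. Go ahead if counts level off, most mice stay positive and controls stay negative.

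If the yeast really is cleared, consider ampicillin at 1 mg/mL in the water, accepting that your mutants would then face an altered flora.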